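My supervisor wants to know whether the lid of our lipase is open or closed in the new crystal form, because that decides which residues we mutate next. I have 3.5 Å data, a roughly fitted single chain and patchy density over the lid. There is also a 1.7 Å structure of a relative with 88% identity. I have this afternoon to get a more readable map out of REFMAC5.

The lid map depends on the whole model, so refinement comes first. I will set MAKE HYDROGEN NO, because riding hydrogens, despite needing no parameters, tend to add about half a point to R free at this resolution. A paired run can check that for my version. Weighting stays automatic, which usually beats a small fixed value. I will run 40 cycles with ProSMART homologue restraints, then separately 20 with just jelly-body restraints at sigma 0.01. That release matters, or I might simply read back the relative's lid. Then I will examine the difference density.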